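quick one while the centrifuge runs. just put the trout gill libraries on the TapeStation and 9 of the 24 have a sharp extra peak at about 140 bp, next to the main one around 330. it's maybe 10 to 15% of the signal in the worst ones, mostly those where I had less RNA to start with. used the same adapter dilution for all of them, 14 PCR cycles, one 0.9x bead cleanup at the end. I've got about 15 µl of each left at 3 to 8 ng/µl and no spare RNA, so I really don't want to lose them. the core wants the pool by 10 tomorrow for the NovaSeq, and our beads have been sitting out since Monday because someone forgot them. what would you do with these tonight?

That's almost certainly adapter dimer, and I'd pool tonight and do a 0.8x bead cleanup on the pool. It needs removing because 10 to 15% by mass is roughly 20 to 30% of molecules, and dimers cluster preferentially on the NovaSeq.

Your beads are very likely fine after a few days capped at room temperature. Vortex them well, and either test 0.8x on some 100 bp ladder or borrow a fresh aliquot.

Pool equimolar using only the main peak's molarity, taking no more than half of any library so you have a second try. At 330 bp, 3 ng/µl is about 14 nM, so around 80 fmol each should fit. Pooling first also makes recovery easier than nine tiny cleanups.

Measure the pool volume, add 0.8x beads, bind for 5 minutes and wash twice with fresh 80% ethanol. Dry briefly, without cracking, and elute in about 30 µl of 10 mM Tris. Keep the supernatant until you've confirmed recovery. Expect to lose perhaps a third, which should leave around 40 nM.

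Run the Qubit and TapeStation tonight, aiming for under about 0.5% dimer or the core's limit. If the peak persists, bring it to 50 µl and repeat at 0.8x. If it survives that, ask the core about Pippin size selection. Next time, dilute the adapter further for the low input samples.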